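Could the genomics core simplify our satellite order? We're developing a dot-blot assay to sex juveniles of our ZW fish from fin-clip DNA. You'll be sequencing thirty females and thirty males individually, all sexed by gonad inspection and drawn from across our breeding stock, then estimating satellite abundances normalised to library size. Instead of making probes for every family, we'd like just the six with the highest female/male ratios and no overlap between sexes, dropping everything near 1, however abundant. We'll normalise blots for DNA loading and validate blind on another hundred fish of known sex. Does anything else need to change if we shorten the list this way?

A satellite with a female/male ratio near 1 gives almost the same signal in both sexes. Even if it has some copies on the W, they are small beside the shared background, and a dot blot sees only the total. High abundance makes both dots brighter without separating them, so dropping those families loses nothing this assay could use.

Chance selection is a small concern with thirty fish of each sex. For a family with no real sex difference, the probability that every female exceeds every male is about one in 10^17, which remains negligible after screening thousands of families. Individual sequencing and the requirement for no overlap also prevent a few females with huge arrays from driving the choice. Sampling across the stock guards against a marker confined to one lineage, while gonad inspection supplies labels independent of the DNA. Any difference in genome size between the sexes should shift library-normalised abundances only slightly, and by a common factor that leaves the ranking intact.

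A high ratio could belong to a family too scarce to blot well, but even a repeat making up 0.01% of the genome provides 10 pg of target in a 100 ng dot, within reach of ordinary sensitive detection. Sequencing bias or cross-hybridisation might make an individual probe perform worse than its read counts suggest. Six candidates leave room for such losses, since you need only one that works. Loading normalisation deals with variable fin-clip yields, and the blind test on another hundred fish measures performance on the actual blot, independently of the fish used for selection.

Nothing else needs to change. Order the six families with the highest ratios and no overlap, and validate them as planned.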